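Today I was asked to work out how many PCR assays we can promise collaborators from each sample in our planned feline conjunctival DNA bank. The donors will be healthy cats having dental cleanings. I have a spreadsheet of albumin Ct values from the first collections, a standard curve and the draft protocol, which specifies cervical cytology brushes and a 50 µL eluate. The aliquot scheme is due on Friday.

I could divide total copies by copies needed per assay, but that would build the brush's yield into every promise. A small flocked swab should recover something like fivefold more host DNA from these eyes, even with the cats asleep. Scraping is only part of collection, since contact, retention and release matter too. The device decision therefore comes first.

That gain is not established across brands or kits, so I need our own figure. I'll request both devices on each donor, with sides randomised, leaving out infected cats and inflamed eyes. Guessing an SD of two cycles for the differences, 8 × (2/1)² + 2 gives 34 donors for 80% power to detect one cycle.

After identical extractions, I'll run albumin in duplicate and confirm that tenfold dilution adds about 3.3 cycles. I'll subtract swab Ct from brush Ct within cats, check normality and use a paired t-test. The gain is (1 + E)^(mean difference), with E the standard curve's efficiency.

Friday's scheme will be provisional until I can budget from the better device's measured yields.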